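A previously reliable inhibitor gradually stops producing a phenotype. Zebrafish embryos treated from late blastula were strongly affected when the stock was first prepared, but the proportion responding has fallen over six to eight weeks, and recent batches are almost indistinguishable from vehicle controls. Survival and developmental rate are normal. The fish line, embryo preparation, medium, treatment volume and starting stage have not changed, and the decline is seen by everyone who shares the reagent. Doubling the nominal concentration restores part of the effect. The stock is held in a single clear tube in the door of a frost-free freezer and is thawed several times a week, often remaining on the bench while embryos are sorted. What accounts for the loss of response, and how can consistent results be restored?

The stock has most likely degraded through repeated thawing, light exposure and the temperature swings of a frost-free freezer door. Partial rescue at double the dose fits a loss of active compound. Precipitation can do the same, so check for crystals after warming and vortexing.

Prepare a new stock from powder, using anhydrous DMSO if that is the recommended solvent. Store single-use aliquots in dark tubes at −80°C or in a manual-defrost −20°C freezer, and dilute one only after the embryos are sorted.

To confirm, compare old stock, new stock and vehicle on one clutch at the original dose. If the new stock also fails, buy fresh powder. Then discard the old tube and repeat any important recent experiments, since their true doses are unknown.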